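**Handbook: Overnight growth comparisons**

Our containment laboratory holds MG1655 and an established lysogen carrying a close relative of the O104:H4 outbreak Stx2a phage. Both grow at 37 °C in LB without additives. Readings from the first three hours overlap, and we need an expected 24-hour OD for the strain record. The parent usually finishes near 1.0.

1. Provisionally enter 0.1-0.3. Despite normal exponential growth, these lysogens can crash early in stationary phase, apparently because the prophage induces unaided.
2. Record all 24 hours and calculate 1 − final OD/peak OD, since early readings miss the loss.
3. Before blaming metabolism, compare phage-to-chromosome qPCR ratios between exponential starter and final whole culture in each medium. A large rise with falling OD supports induction.
4. Verify the phage's identity, because evidence for this forecast is narrow. Uninduced 933W lysogens can release no detectable phage.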